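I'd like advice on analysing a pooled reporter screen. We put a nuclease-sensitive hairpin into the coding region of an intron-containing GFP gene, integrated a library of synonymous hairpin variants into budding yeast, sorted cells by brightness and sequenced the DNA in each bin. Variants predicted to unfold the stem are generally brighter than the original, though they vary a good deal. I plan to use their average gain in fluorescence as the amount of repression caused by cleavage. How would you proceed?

Each brightness score arises from everything that happens to a variant's RNA, and sequencing DNA from the bins reveals none of that processing. Some recodings may remove the cleavage site while creating a splice acceptor. With your intron supplying a donor, those transcripts can be spliced and degraded. They stay dim although uncut, pulling your average down.

Before averaging, flag variants with a new pyrimidine-adenine-guanine triplet, especially following a pyrimidine-rich run and a possible branch point. Rebuild several flagged and unflagged variants individually. Add a short in-frame deletion at the hairpin tip, checking that the protein still fluoresces normally. Confirm loss of cutting by northern blot, and sequence RT-PCR products spanning the donor, native acceptor and hairpin, ideally in a nuclear exosome mutant.

Next, disable the donor in these constructs and the original. Because this also removes normal splicing, compare within that background, provided GFP remains measurable. If flagged variants catch up with the deletion, added splicing is the likely cause.

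Base your estimate on uncut variants without new junctions. Nobody knows how common this artifact is, so measure it in your library.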